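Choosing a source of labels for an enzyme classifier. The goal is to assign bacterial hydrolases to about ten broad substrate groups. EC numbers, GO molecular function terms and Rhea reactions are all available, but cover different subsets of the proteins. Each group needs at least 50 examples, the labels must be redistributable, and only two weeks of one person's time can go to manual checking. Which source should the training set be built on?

I'd build on EC numbers. Hydrolase subclasses already approximate broad substrate groups, coverage of bacterial enzymes is good, and UniProt's annotations are redistributable with attribution under CC BY 4.0, as are GO and Rhea.

Take reviewed bacterial EC 3 entries and map the numbers to your groups, splitting mixed subclasses such as 3.1 at the third level. Count examples after clustering at about 50% identity, and keep homologues together when splitting for testing. Top up groups below 50 using Rhea or experimentally supported GO terms, or merge them.

Spend the two weeks on the mapping, conflicting labels and about 30 random proteins per group. Rhea is the better foundation if your groups depend on substrate chemistry that cuts across EC classes, because its participants link to ChEBI.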